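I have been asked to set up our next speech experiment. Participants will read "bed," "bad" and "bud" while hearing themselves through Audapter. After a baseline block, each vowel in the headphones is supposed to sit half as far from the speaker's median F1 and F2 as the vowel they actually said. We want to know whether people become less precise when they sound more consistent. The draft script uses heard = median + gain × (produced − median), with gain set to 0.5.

The deviations I am shrinking are already tiny, so tracking and filtering errors could dominate what remains. Even gain 0 can leave about half the measured deviation, which makes 0.5 probably too weak.

I will pilot at 0, record microphone and headphone audio, and extract formants from both with an independent offline tracker. For each speaker, I will divide mean heard distance from the baseline median by mean produced distance, in cents over matching windows. I will raise the gain only if that ratio falls clearly below 0.5 on our equipment.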